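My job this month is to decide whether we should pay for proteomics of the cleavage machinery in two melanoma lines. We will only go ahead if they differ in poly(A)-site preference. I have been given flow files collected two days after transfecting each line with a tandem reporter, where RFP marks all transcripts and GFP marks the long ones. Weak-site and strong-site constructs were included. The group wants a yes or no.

The spending decision rests on a comparison between lines, and these files cannot support a no. A transiently delivered reporter may read almost the same in lines whose own genes are processed differently. Even perfect separation of the weak and strong constructs would not exclude that.

Before advising, I will repeat the measurement from genomic copies. The weak-site reporter and a control with no proximal site go into doxycycline-inducible piggyBac vectors with rtTA and a resistance marker. Using transposase, I will establish three separate polyclonal pools of each in both lines, then allow roughly two weeks for selection and plasmid loss. About 48 hours after induction, I will gate on RFP and compute median log2(RFP/GFP), less the matching line's control. Each pool counts as one replicate.

Support for this approach comes from very few lines, so I also want an endogenous isoform panel that includes intronic sites. If the pools differ and the panel points the same way, I will recommend proteomics. If neither shows a difference, I will advise against it. No correction factor can rescue the old files.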